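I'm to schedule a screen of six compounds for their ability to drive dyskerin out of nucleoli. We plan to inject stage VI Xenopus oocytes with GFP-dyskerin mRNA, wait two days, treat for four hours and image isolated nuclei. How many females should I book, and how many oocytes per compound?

Any sample size assumes a starting signal, and ours depends on a newly made protein entering a finished structure. If the places there are taken and seldom vacated, a newcomer stays outside, however faithfully it copies the residents.

Here the finished structures are the oocyte's nucleoli. Untreated controls would already look emptied, so no number of replicates could reveal displacement, and I might discard an active compound.

Tagged dyskerin, like Nop10, fails to accumulate detectably in oocyte nucleoli although its partners Gar1 and Nhp2 do, probably because the complex's core rarely exchanges. It does accumulate in embryos, so I'll book an embryo pilot first. I'll try 100–500 pg at the one- or two-cell stage and image a day later, after gastrulation. Once untreated nucleoli are clearly brighter than the nucleoplasm, I'll use the variation between clutches to size the screen.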